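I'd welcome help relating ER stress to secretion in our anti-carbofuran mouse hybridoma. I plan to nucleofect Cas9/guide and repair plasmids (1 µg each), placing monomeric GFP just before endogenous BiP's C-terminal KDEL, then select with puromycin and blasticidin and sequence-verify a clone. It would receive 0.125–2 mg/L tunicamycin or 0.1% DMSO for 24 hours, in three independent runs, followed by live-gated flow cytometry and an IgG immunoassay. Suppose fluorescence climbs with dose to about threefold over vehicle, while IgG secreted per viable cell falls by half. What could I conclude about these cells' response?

I picture a cell that has long since recovered from nucleofection and selection and is steadily folding antibody. When tunicamycin arrives, its supply of glycan precursor runs down, and new proteins enter the ER unglycosylated. Within hours, misfolded chains occupy BiP, translation slows and BiP transcription rises. The tagged protein accumulates, retained by its terminal KDEL. Because BiP and GFP are long-lived, the signal will survive harvesting and a short wait at the cytometer, giving a cumulative record of the day's response.

Could the tag itself be hampering antibody folding? BiP holds unassembled heavy chains, so that is conceivable. But the GFP is monomeric, sits beyond the substrate-binding domain and preserves the retrieval signal. More importantly, the vehicle cells carry the same fusion, so a constant handicap cannot create the difference. The tag would have to be tolerated during heavy antibody production yet fail badly under stress, whereas tunicamycin alone can readily halve secretion. It might shift the exact sensitivity, but I would not expect it to change the reading.

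I also wonder about cells dying at the top doses. Live gating restricts the fluorescence to survivors, while the supernatant includes antibody from cells that died before counting. That would tend to inflate IgG per viable cell, as would growth arrest when the final count is the denominator. Provided dosing starts in fresh medium, this should be a modest bias, and it works against the observed fall.

I would conclude that tunicamycin produces a dose-dependent ER stress response in this clone, with about threefold more BiP reporter, accompanied by roughly half the IgG secretion per viable cell over 24 hours. The cells build up chaperone but do not maintain their output. The data do not show that higher BiP causes the fall, since both follow from blocked glycosylation.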